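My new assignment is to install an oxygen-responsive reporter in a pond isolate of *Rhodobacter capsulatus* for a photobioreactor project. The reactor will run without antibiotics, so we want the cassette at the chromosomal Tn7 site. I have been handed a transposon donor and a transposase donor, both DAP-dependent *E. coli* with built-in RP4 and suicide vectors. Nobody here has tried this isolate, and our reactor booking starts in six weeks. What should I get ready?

I should not count on these donors alone, because the same arrangement can yield nothing in *R. sphaeroides*. I will add a DAP-dependent pEVS104 helper to my first mating, however redundant it seems. Meanwhile, I will put constitutive tnsABCD on replicating pBBR1 into the isolate, since a brief pulse of transposase may be insufficient. I can then mate in the transposon, grow integrants unselected and patch for plasmid loss. I am extrapolating between species, so I will compare resistant colonies per viable recipient for both routes and confirm junctions by PCR.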